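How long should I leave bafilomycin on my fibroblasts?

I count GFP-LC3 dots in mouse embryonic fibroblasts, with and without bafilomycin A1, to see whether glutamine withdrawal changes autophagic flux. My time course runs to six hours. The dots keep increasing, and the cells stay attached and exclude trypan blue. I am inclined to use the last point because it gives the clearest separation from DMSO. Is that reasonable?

You can't tell yet. Normal cells show how soon you can measure, but you need autophagy-null cells to learn when you must stop. Bafilomycin has side effects, and GFP-LC3 can collect in structures other than autophagosomes. Those dots would inflate your flux, and they can build up steadily in perfectly viable cells.

Get matched fibroblasts that cannot make autophagosomes, such as a FIP200 knockout, and give them the same reporter. A partial knockdown with substantial autophagy left won't do. Repeat the time course in both lines, with drug and DMSO, with and without glutamine. Include 30, 60, 90 and 120 minutes, plus any later time you hope to use. Score roughly 200 cells per group and time over three independent experiments, and watch survival in the deprived knockout. In spare wells loaded overnight with FITC-dextran and TRITC-dextran, look for red compartments turning yellow to verify neutralization.

Now plot Δ = mean dots with drug − mean dots with DMSO for each line and medium. Subtracting matters because the knockout may have aggregates from the start.

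Your window opens when lysosomes are impaired and wild-type Δ is reliably above zero. It closes when the knockout starts responding, or sooner if counts saturate or health declines. Use a single time that fits both media, even if the block is only partial by then. Test that very time, and make sure the confidence interval on knockout Δ rules out anything big enough to alter your answer. If there is no window, try another dose or inhibitor.

Compare media by log2(drug mean/DMSO mean) per experiment, with zero meaning no detectable flux. Give both means and Δ too, as the ratio depends on baseline. Finally, repeat with lysosomal protease inhibitors, timed by the same procedure. You will have relative flux, and induction of true autophagy by the drug remains a possibility that this control cannot address.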